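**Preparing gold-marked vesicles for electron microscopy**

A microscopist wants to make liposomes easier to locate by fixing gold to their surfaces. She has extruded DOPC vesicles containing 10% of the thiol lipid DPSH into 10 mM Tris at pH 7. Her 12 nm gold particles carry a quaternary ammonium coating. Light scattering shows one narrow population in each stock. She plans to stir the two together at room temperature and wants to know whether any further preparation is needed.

The quaternary ammonium coating makes this gold positive. Attachment is troublesome when the gold is capped with citrate, because DPSH's phosphate makes the membrane negative too. In low salt, the two then repel before any Au–S bond can form, and the vesicles must first be made positive with a cationic lipid or temporary acidification. Here the surfaces already attract, so the microscopist should mix them as planned.

Add the liposomes to the stirring colloid and allow about two hours at room temperature. Try several ratios, keeping the highest gold loading that does not cause aggregation. Then compare the product with each starting stock by light scattering. Look for a modest rise in Z-average, on the order of two gold diameters, together with polydispersity near 0.2 or below and no separate gold or aggregate peak.

These signs support attachment, although they establish neither complete coverage nor covalent bonding. Opposite charges can hold gold on a membrane by themselves. If the nature of the bond matters, compare retention on thiol-free vesicles of similar charge.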